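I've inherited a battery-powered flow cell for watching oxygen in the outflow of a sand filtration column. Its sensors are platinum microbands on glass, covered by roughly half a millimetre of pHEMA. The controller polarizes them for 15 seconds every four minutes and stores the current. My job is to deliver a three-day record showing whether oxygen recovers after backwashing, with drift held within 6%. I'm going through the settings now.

Three days at this setting comes to 1,080 pulses per band, and that worries me. Four minutes may refill the gel with oxygen, but platinum under thick pHEMA can give an ever larger current as pulses accumulate. I could record a convincing recovery in water that never changed.

Borrowing a rough gain of 0.1% per pulse, I can afford 6/0.1 = 60 pulses. Spread across 4,320 minutes, that means at least 72 minutes between readings, so I'll pencil in 90.

The borrowed number is weakly supported, and my geometry and pulse length need their own. I'll run three bands at 90 minutes and three hourly for the full three days in thermostatted, air-saturated buffer. I'll leave protein out, because fouling lowers the signal and could conceal the gain. For each band, I'll fit the magnitude from the last five seconds of each pulse against time. The percentage gain per pulse is 100 × slope × interval / starting magnitude.

Dividing 6 by that value sets my final pulse allowance, and I'll stretch the interval to fit.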